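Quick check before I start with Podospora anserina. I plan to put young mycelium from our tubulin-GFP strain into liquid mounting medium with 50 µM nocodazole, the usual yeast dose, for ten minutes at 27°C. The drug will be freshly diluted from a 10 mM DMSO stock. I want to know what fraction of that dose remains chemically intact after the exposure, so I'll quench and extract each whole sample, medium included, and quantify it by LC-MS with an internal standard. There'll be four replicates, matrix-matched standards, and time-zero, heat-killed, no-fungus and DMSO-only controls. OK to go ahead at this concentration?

Diluting a 10 mM stock to 50 µM is a 200-fold step and leaves 0.5% DMSO, which mycelium should tolerate for ten minutes. Nocodazole is poorly soluble in water, so some could precipitate on dilution. That would matter if the measurement were the free concentration or if only a clarified supernatant were analyzed. Here the whole sample is extracted, and precipitated drug is still intact drug that a suitable organic solvent redissolves.

From the medium, the compound can adsorb to hyphal walls, enter membranes, bind tubulin or be pumped back out. None of these changes its structure, and each leaves it within the material being extracted. Binding to tubulin is noncovalent and does not survive denaturation. Loss to the vessel is possible, but it would also appear in the no-fungus samples, while poor recovery from biomass would show in the heat-killed and time-zero samples.

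The drug could also be hydrolyzed or enzymatically modified. Those routes remove parent compound, which is exactly the quantity under study. Loss without fungus would point to the medium or handling, and additional loss with living mycelium over killed mycelium would point to metabolism. Quenching limits further conversion after the ten minutes, and the time-zero samples undergo the same workup, so they provide the proper denominator.

At the instrument, ion suppression is handled by the internal standard and matrix-matched standards, and the DMSO-only samples reveal any interfering fungal signal. A 50 µM starting concentration is far above ordinary LC-MS detection limits, so even extensive degradation would leave a measurable amount. Four replicates will show how small a loss can be resolved.

A dose borrowed from yeast may or may not depolymerize microtubules in Podospora, but the intact fraction is defined whether or not the microtubules respond. Likewise, any saturation of metabolism is part of the answer for this particular dose and exposure. No route from stock to detector escapes both the whole-sample extraction and the controls, so the experiment can go ahead at 50 µM as planned.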